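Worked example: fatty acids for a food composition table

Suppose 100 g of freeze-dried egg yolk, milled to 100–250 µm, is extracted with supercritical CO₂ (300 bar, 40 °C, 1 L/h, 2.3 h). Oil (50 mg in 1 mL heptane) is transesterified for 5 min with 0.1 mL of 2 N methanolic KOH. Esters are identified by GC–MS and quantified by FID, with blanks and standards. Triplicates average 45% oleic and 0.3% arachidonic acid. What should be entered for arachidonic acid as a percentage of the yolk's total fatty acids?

The table needs a share of all the yolk's fatty acids, so I first ask whether the extracted oil represents all its lipids. Yolk lipid is roughly two-thirds triacylglycerol and 30% phospholipid. Supercritical CO₂ at 300 bar and 40 °C dissolves triacylglycerols and cholesterol, but without a polar cosolvent it leaves nearly all the phospholipid in the powder.

That would be harmless if both classes had similar fatty acids, but yolk arachidonic acid is concentrated in phospholipids, especially phosphatidylethanolamine. As a rough estimate, phospholipids carry a quarter of the fatty acids, with around 5 to 7% arachidonic acid. Combining that with 0.3% in the other three-quarters gives about 1.5 to 2% overall, some five to seven times the measured figure. The plausible 45% oleic acid doesn't reassure me, because oleic acid is abundant in the triacylglycerols. Blanks, GC standards and agreeing triplicates would not reveal lipid that never left the extractor.

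I also wonder about the brief methanolic KOH treatment, which doesn't methylate free fatty acids. However, it converts glycerol-bound fatty acids rapidly, and free acids are minor in well-kept yolk, so that error should be small by comparison.

I would therefore enter no whole-yolk arachidonic acid value from these data. The 0.3% can be reported only as a percentage of fatty acids in the CO₂-extracted oil. The true yolk figure is probably around 1.5 to 2%, depending on the hens' diet, but it needs measuring. I would extract a fresh portion with chloroform and methanol by the Folch method, or transesterify the yolk powder directly, with an internal standard and a check on phospholipid conversion, and enter that result. Analysing the CO₂ residue should confirm where the missing arachidonic acid went.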